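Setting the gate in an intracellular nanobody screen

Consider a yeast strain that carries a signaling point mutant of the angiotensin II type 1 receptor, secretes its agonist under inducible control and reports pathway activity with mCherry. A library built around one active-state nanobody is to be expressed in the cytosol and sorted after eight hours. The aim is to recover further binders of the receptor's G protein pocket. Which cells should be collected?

The gate must be chosen by measurement. Competition with G protein suggests dim cells, yet nanobodies of this kind increase the mutant receptor's stimulated output roughly two- to tenfold or more without changing basal output. Surface receptor also rises. Chaperoning is one possible explanation for the extra signal, and tighter binding of scarce agonist is another. The direction is not universal, because the active-state nanobody AD101 eliminates the adenosine A2A response.

First express the parent and an irrelevant nanobody separately in the screening strain. Compare their density-corrected mCherry at eight hours under zero, intermediate and maximal agonist. Collect bright cells if the parent raises output and dim cells if it lowers output. If there is no difference, check expression and agonist response, then save both tails separately.

For a bright sort, a reasonable scheme, though unproven on libraries, is to use the best-separating agonist level, admit twofold gains and then counter-sort for baseline cells without agonist. Retain clones that reproducibly exceed the control, spare an unrelated receptor and raise the target's agonist affinity.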